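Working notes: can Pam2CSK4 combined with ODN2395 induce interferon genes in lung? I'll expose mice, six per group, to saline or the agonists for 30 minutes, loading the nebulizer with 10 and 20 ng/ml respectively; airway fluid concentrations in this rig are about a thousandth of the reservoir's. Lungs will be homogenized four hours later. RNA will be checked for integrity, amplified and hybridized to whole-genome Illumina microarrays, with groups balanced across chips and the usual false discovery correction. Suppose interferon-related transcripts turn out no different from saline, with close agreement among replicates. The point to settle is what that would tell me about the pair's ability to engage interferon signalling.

The obvious reading is that the pair does not induce interferon genes in lung, since intact RNA, balanced chips and tight replicates should reveal a sizeable response at four hours.

That depends on the receptors having been stimulated. A thousandfold dilution leaves about 10 pg/ml Pam2CSK4 and 20 pg/ml ODN2395 in airway fluid, or roughly 8 pM and 3 pM. Pam2CSK4 is very potent, but this is marginal even for TLR2/6. CpG oligonucleotides generally need around 0.1–1 μM to activate TLR9, so the component most likely to induce interferon is some four to five orders of magnitude short. Synergy is very unlikely to bridge that gap, and close replicates would be expected if every mouse were effectively untreated.

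I need to titrate upward until lung Cxcl1 or Tnf rises, confirm that the ODN reaches an active concentration, using direct instillation if necessary, and include poly(I:C) as an interferon-positive control. As planned, the negative result would reflect underdosing and leave the pair's ability to engage interferon signalling untested.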